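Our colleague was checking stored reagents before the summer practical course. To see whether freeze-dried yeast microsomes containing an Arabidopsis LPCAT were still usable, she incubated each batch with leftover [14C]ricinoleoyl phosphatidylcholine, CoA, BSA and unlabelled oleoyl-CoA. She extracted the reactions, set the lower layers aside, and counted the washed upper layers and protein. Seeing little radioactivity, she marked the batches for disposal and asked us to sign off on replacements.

Keep the batches, because fully active microsomes would also fail this test. Their own thioesterases split ricinoleoyl-CoA rapidly, and neither BSA nor unlabelled oleoyl-CoA prevents it. The released acid goes into the lower layers she set aside.

She should isolate that acid by thin-layer chromatography and judge each batch by (free acid dpm + acyl-CoA dpm − empty-vector dpm)/specific radioactivity. She also needs a tube with the CoA scavenger DTNB in excess over free thiols. Release that disappears there supports working LPCAT, while release that persists points to phospholipases.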